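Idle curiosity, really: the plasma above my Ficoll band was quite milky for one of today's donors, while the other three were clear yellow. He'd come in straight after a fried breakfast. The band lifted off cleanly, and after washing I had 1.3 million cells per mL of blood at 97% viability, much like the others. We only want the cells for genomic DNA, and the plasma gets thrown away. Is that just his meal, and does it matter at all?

Yes, that's almost certainly his breakfast, and it doesn't matter for your DNA. Fat from a meal enters the blood as chylomicrons, particles large enough to scatter light and turn plasma milky. They usually peak around three to five hours after eating and then clear, and people differ a good deal in how cloudy they get.

Chylomicrons are much less dense than the cells, so they stay up in the plasma, and any traces go in the washes and extraction. A clean band, 1.3 million cells per mL of blood and 97% viability make a perfectly normal prep, so extract or freeze his pellet just like the others.

There's no need to ask donors to fast for this work. It would only be worth considering if you started using the plasma, where turbidity interferes with optical assays, or running functional assays on the cells. If his plasma were ever milky after an overnight fast, he should have his triglycerides checked, but after a fry-up it's unremarkable.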